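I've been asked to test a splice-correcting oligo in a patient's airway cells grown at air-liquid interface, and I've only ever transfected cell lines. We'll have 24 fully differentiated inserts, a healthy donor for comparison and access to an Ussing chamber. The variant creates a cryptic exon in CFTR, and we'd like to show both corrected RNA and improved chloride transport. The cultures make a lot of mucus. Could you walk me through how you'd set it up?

I'd use free uptake of a 2'-MOE phosphorothioate oligo for two weeks, then run Ussing measurements and extract RNA from the same inserts. Lipid transfection works poorly in differentiated epithelium.

1. Allocate four patient inserts to a pilot, then four each to vehicle, scrambled control at the top dose, and 1, 5 and 20 µM oligo. Run healthy inserts alongside.
2. Remove mucus before dosing with warm PBS for 10 to 15 minutes, aspirating without touching the cells. Wash all groups identically, with the last wash a day before recording.
3. Add oligo basolaterally at every feed. Twice weekly, also apply it apically for four hours, using about 30 µL per 6.5 mm insert, then remove it.
4. Use the pilot to check splicing and resistance after a week, and practise mounting on healthy inserts.
5. Record short-circuit current at 37°C. Add amiloride (100 µM), forskolin (10 µM) with IBMX (100 µM), ivacaftor (1 µM), CFTRinh-172 (10 to 20 µM), then ATP (100 µM) to confirm responsiveness. Report inhibitor-sensitive current relative to healthy cultures.
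6. Run RT-PCR across the cryptic exon and quantify the correct junction by qPCR, since decay can hide the aberrant transcript.

Check the second allele, as it contributes normally spliced RNA and may respond to ivacaftor. If correction is weak, extend treatment or dose fresh cultures during differentiation, when uptake may be better.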